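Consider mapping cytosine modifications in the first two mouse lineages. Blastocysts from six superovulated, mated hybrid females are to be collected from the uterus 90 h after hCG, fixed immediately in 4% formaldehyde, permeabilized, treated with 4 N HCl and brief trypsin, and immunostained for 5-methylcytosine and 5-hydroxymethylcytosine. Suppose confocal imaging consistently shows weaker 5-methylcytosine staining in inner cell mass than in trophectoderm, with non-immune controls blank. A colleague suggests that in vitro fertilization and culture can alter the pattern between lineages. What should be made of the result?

Your colleague's concern is reasonable for embryos made or grown in a dish, but these were fertilized in the female, developed there and were fixed on collection. There was no culture period in which the pattern could change. Superovulation can affect methylation at some loci, but it would have to shift one lineage globally relative to the other to create your result, which seems unlikely.

The processing deserves a little more thought. Formaldehyde masks epitopes as well as preserving structure, acid depurinates DNA as well as denaturing it, and trypsin can loosen nuclear material as well as uncovering it. These could matter if they acted very differently on inner and outer cells. However, an early blastocyst is small, detergent opens its membranes, and acid crosses it quickly. Trypsin reduces the protein masking that can distort staining after acid alone, while overdigestion should weaken the exposed trophectoderm first, which is the opposite of your observation. Your 5-hydroxymethylcytosine channel also offers a useful comparison for any general loss of signal with depth. The blank controls argue against nonspecific immunoglobulin binding.

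I would take the result as showing that, in blastocysts developed in vivo from superovulated females, the inner cell mass has less immunodetectable 5-methylcytosine than the trophectoderm. That is consistent with lower methylation, although staining does not give an absolute percentage of modified cytosines. Whether fertilization and culture in vitro alter this pattern is a separate question, for which your embryos would provide the reference group.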